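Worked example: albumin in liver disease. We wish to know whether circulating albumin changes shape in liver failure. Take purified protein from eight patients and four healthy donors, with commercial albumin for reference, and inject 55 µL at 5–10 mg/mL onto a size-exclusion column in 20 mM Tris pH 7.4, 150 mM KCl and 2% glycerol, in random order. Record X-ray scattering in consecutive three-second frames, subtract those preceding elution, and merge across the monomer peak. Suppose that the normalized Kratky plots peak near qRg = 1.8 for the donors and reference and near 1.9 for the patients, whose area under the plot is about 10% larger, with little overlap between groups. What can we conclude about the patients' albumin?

The patients' albumin is still folded, but is on average somewhat less compact than donor albumin, being more extended, more flexible or both.

A compact globule peaks near qRg = 1.73 on a normalized Kratky plot. Donors and reference lie close to that, while the shift to 1.9 and the larger area indicate a modest departure. An unfolded chain would give a plateau or continuing rise instead of a peak.

Could background subtraction produce this? Kratky plots magnify errors at high q, but the peak lies at roughly 0.065 Å⁻¹, where albumin at these loads scatters strongly. Each sample also has its own blank from the same run, and random order keeps drift from tracking diagnosis. Weaker signal would mainly add scatter. To separate the groups, an error would have to follow the eight patient samples while sparing donors and reference, and nothing here would make it do so.

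The difference can therefore be read as a change in the monomer's average conformation, although the plots do not identify its chemical cause.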